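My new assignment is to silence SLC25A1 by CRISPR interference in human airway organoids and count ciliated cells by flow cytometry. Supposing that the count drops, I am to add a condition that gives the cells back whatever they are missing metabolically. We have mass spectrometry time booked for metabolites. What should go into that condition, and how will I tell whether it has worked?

The cells will be short of exported citrate, so I should supply citrate. It is tempting to skip ahead to acetyl-CoA with ACSS2 and acetate. But in primary human airway basal cells at an air-liquid interface, that combination leaves SLC25A1-knockdown cultures with even less ciliated differentiation, although ACSS2 raises total acetyl-CoA in basal cells. The mass spectrometer could thus reassure me about a treatment that is doing damage.

What works in those cultures is citrate together with SLC13A5, the plasma membrane transporter that basal cells barely express. My organoids are a different format, so I'll start there and verify that it carries over.

First, I'll make control-guide and SLC25A1-guide cells from each donor and confirm the silencing.

Second, I'll give each population SLC13A5 or empty vector at equal viral load, then grow the organoids with and without added citrate.

Third, I'll spend the instrument time on intracellular citrate, washing thoroughly so that I don't measure leftover medium. It must rise with transporter plus citrate before I interpret anything else.

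Fourth, at about three weeks of differentiation, I'll take the flow counts, along with FOXJ1 mRNA and ciliated area in sections. If the organoids behave like interface cultures, the pair will bring back some of the ciliated cells and the transporter alone will bring back none. I shouldn't write off an incomplete recovery as a failure.

Fifth, I'll re-express wild-type SLC25A1 and the transport-dead R282H mutant at similar protein levels, using a promoter that my guide doesn't target. Recovery with the wild type only would tie the defect to transport.

If anyone wants an acetate condition later, it will need ACSS2 and empty vector in both guide populations, with donors, virus and acetate matched. For now I'm ordering the SLC13A5 vector, and the ciliated cells will decide what counts as a rescue.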